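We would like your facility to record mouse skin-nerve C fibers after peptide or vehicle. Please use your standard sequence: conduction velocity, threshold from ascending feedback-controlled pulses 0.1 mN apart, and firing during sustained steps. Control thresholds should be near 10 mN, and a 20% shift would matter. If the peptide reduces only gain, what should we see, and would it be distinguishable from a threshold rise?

Finding threshold from a series of fixed levels can mislead, because each value is rounded up to the next level. With hand-held filaments, the gaps are wide enough that a substantial rise may disappear, imitating a selective effect on gain.

That requires gaps comparable to the shift of interest. Yours are 0.1 mN, so a meaningful rise of 2 mN would cross twenty levels, all delivered by machine. Rounding cannot hide it.

A pure gain effect should give similar thresholds and a shallower force-response curve, while a threshold effect should move the first response to higher pulses. We will run the standard sequence and send both estimates with our usual confidence intervals.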